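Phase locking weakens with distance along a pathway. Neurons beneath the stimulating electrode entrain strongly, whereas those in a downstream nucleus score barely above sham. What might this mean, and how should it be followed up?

The likeliest meaning is that the field entrains nearby neurons directly, but little of that rhythm survives transmission. The field weakens with distance, while synaptic filtering and unrelated inputs dilute the timing, especially at higher frequencies. Alternatively, you may be averaging a few connected cells with many unconnected ones, or the downstream response may be a rate change or two peaks per cycle, which ordinary phase locking values miss. Stimulus artifact could also inflate the local values.

Start with the existing data. Inspect each cell's phase histogram and firing rate, and compare with sham using pairwise phase consistency, which avoids spike count bias. Peaks half a cycle apart cancel in that measure too, and can arise downstream of folded tissue such as the cerebellum. In that setting, also compute it on doubled phases, which aligns the peaks, and compare the larger value with sham scored the same way. Check that spike waveforms near the electrode stay constant across phase. If they don't, remove the artifact and sort again.

Next, record both sites together, identifying connected cells by short latency responses to upstream pulses. Try about 5, 10, 20, 40 and 80 Hz at two or three amplitudes, interleaved with sham, checking the histograms at each frequency. Locking only at low frequencies suggests filtering, while locking confined to connected cells suggests sampling. Phase lag growing linearly with frequency supports a transmission delay.

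If downstream locking emerges, measure the field there and silence the upstream site, for example with muscimol. Transmitted locking should fall, whereas direct field effects should persist. If connected cells still barely lock, report predominantly local entrainment under those conditions.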